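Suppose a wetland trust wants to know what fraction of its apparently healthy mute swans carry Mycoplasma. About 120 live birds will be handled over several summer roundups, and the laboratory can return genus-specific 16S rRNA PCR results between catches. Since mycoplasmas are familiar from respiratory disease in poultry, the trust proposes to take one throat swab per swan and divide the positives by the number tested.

A positive record arises when a bird is a carrier and the chosen swab detects it. With true carriage p and detection probability s, and no false positives, the expected positive fraction is p × s. A low fraction can therefore mean either few carriers or a poor sampling site, and testing more throats cannot separate the two.

The distinction matters. In hunted greater white-fronted and taiga bean geese, most birds are positive at the cloaca and almost none at the throat. Live swans may behave differently, so compare the sites directly.

Swab both in the first 15–20 swans and run the PCR separately, with positive and negative controls. Let B be the number positive at both sites, C at the cloaca only, and T at the throat only. Among n birds, detected carriage is (B + C + T)/n, which omits any carriers that both swabs miss. Dropping the throat loses T birds, while dropping the cloaca loses C.

The trust should therefore begin with paired swabs, move to the cloaca alone if B + C is above zero and T is zero or very small, and otherwise keep both.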